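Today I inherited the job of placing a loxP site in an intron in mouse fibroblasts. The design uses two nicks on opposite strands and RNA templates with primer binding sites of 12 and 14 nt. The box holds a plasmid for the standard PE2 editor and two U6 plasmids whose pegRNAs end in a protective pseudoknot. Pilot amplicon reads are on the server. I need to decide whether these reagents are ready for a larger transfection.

Do those short sites need changing first? I would worry if LINE-1 ORF2p were copying a poly(A)-tailed RNA, where apparent priming on the tail makes the first-strand junction unreliable. But PE2 carries an M-MLV enzyme, and these templates are not polyadenylated, so that reason for lengthening them is absent. I will assess the pilot normally, taking reads with a perfect loxP and intact flanks as a fraction of all reads passing quality filters, and listing indels and scaffold insertions separately. If that fraction makes clone screening manageable, I will scale up unchanged.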